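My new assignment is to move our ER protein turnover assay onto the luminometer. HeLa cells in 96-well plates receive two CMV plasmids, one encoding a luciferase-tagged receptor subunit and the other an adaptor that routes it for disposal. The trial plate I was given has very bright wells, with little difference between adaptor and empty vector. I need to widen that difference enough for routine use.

Most people would add more adaptor. However, CMV may be producing more subunit than the endogenous degradation machinery can clear, and extra adaptor cannot supply that capacity.

I have light to spare, so I will switch the reporter to the weaker SFFV U3 promoter and titrate it downward at constant total DNA. I will follow the signal ratio with and without adaptor, normalized to an unrelated luciferase fusion, until it stops decreasing. Adaptor tuning comes afterward. Saturation is only a likely explanation, and this dose series will test it.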